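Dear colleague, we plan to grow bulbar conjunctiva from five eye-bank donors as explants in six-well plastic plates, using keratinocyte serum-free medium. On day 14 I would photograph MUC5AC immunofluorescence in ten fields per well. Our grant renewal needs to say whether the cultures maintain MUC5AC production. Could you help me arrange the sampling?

Your most important sample comes before you plate anything. Isolate cells with dispase from part of each donor's tissue and freeze a lysate as that donor's baseline.

You need it because your photographs can look convincing after production has collapsed. Under these conditions, day-14 outgrowths still stain and still release mucin, yet full-size MUC5AC has all but disappeared from the lysate and its mRNA cannot be detected.

Add wells for lysis at days 7 and 14. Load 12 µg of reduced protein per lane on a 3–8% Tris-acetate gel, keeping each donor's three samples together, and blot for MUC5AC. Measure the smear near 500 kDa per microgram, then divide by the baseline value. Leave the lower bands out, since they don't reliably track the message. For supporting RT-qPCR, normalize to CYC1, ATP5B, RPL13A and TOP1, and expect roughly a thousandfold drop within about a week.

There is no established pass mark, so put the retained percentages in the renewal. If the smear is nearly gone, write that production was not maintained.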